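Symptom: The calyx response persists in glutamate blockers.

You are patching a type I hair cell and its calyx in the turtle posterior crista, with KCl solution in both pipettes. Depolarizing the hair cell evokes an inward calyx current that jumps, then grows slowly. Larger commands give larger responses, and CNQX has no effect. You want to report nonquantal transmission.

Check the hair cell seal first. An unsealed pipette ejects K+ during depolarization, producing this same blocker-resistant response.

Open the presynaptic traces from those sweeps with leak subtraction off. Require membrane capacity transients, voltage-dependent activation and tail currents. Missing transients and a straight current-voltage line through the origin indicate failure.

Next, examine the calyx. Equal jumps at onset and offset point to artifact, as does a slow time constant within about 10% of that from stepping the calyx itself by +10 mV.

Exclude failed sweeps. Without presynaptic traces, make no transmission claim.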